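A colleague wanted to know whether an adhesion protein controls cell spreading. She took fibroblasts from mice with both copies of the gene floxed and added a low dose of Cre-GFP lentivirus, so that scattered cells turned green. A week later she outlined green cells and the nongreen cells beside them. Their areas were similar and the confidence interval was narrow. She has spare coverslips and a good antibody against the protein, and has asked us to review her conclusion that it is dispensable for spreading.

The conclusion is premature, because the nongreen cells may also have lost the gene. Cre is an enzyme, and an amount too small to give visible GFP can delete a floxed segment permanently. A stricter cutoff cannot exclude cells that already look completely dark. If half of her controls are knockouts, she will see about half of the true effect, and outlining more cells will only make that biased estimate more precise.

The most useful change is to take the controls from cultures that never received Cre.

1. Split each cell preparation into sister cultures. On the same day, give one set Cre-GFP virus and the other a matched GFP-only virus, aiming for equally sparse labeling.
2. Measure only clearly green cells in both sets. The controls are then free of Cre, and both groups share any tendency of the virus to infect certain cells.
3. Compare areas with the coverslip as the treated unit and the preparation as a block.
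4. Stain parallel coverslips for the adhesion protein. Choose cells by a nuclear stain with the antibody channel hidden, and then score them.
5. Record the fraction lacking protein among nongreen cells in Cre cultures (q), green cells in Cre cultures (s), and cells in Cre-free cultures (b). Confirm that s is high, and estimate the affected share of the neighbors as f ≈ (q − b)/(s − b). A neighbor comparison recovers roughly (1 − f) of the true difference.

Hidden recombination varies with the locus and vector, so she needs her own value of f. She should also match cell density, since separate cultures can differ in ways that affect spreading.

Her original comparison remains useful if f proves small or she verifies the protein in every control cell. The protein may indeed be dispensable, but for now the result is inconclusive.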